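A layer that holds during preparation may let go when liquids are changed over it. Sections of aerogel, a stiff porous implant material, survive cutting but readily leave ordinary adhesive slides during staining, possibly because they touch the coating at few points. The resulting hole can be mistaken for an implant absorbed by the body. Consider a case from cell culture.

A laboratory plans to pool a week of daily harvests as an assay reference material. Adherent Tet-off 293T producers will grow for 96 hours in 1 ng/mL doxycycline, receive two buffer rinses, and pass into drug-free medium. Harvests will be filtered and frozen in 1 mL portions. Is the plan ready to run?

Again, something lightly attached must survive successive baths, any of which may dislodge it. The cells stand in for the section, and the rinses for the staining solutions. Washed cultures tend to yield less overall, and less predictably, probably because the sheet is disturbed. The shortfall could be blamed on the line itself.

The plan needs one change. Although a better adhesive rescues the section, poly-L-lysine does not improve these yields. Instead, omit the rinses, since ordinary feeding dilutes this dose enough for induction. Drain gently and refill straight away, slowly, with 0.16–0.24 mL/cm² of warm, doxycycline-free complete medium. Discard and replace it after one day, and begin daily harvests after two.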